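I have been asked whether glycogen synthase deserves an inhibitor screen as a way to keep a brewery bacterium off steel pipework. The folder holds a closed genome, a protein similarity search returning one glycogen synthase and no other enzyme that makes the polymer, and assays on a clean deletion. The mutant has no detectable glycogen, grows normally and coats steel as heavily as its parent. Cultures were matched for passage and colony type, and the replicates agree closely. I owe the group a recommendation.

Could this knockout mislead me? It could if a second copy survived, since a paralog making little of the total product can still control a phenotype. Reports on that are mixed between labs, so I should check this strain's own genome. The search in the folder does that, and it finds just one enzyme for the reaction. The deletion therefore removes everything a selective inhibitor would block, and the ordinary reading stands. I will recommend against the screen, because this organism coats steel without glycogen synthase under our conditions.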